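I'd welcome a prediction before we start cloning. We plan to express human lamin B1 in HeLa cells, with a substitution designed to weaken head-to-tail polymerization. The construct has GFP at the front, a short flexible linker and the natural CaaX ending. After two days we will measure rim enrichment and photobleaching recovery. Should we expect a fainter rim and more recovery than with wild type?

You may see neither, even if the substitution works. You are weakening one means of retention and then measuring retention by any means. Whatever remains can take up the load, leaving the weakened part looking unimportant. Plant biologists meet this with a silencing RNA that bleaches leaves around the veins: mutants with poor cell-to-cell transport still bleach, probably because the RNA also travels in sap and through less affected channels.

Your other route is farnesylation of CaaX, which attaches lamin to the nuclear membrane. In a fly B-type lamin, it can give a poorly polymerizing mutant a rim and wild-type mobility. I can only suspect the same of human B1, but it would lead you to abandon a good mutation.

Since the anchor could blind both measurements, test wild type and mutant in farnesylatable and nonfarnesylatable forms, changing the CaaX cysteine to serine for the latter. Match expression, score localization at 24 and 48 hours, and compare recovery compartment by compartment. If masking is at work, the mutant should separate from wild type more clearly in the nonfarnesylatable pair.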